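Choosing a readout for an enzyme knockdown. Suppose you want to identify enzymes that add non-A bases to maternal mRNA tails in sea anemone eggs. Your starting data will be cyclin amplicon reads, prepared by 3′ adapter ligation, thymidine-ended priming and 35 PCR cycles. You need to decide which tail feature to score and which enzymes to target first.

The usual approach is to pursue the strongest signal, but a strong signal can come from library preparation. In these amplicons, uridine rivals adenosine at the first tail position. It is roughly ten times rarer there in ribodepleted RNA-seq, and direct RNA sequencing finds no enrichment at either tail end.

The favoured explanation is overcounting by the workflow, perhaps through homopolymer errors or leftover UTR bases. The less likely rival is real uridine on short-tailed or stage-specific molecules that other methods sample poorly. Deeper sequencing of the same library cannot separate the two.

Before ordering knockdown reagents, gather a few dozen cyclin junction reads from ribodepleted egg libraries. Verify the UTR boundary against the genome, and calculate U calls divided by tails reaching each position. Also spike a synthetic RNA with the cyclin UTR end and a pure A tail into the amplicon preparation. Junction U near the sample's level shows that the workflow can account for the signal, while a clean spike still leaves independent confirmation necessary.

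Choose enzymes only for a feature whose position and frequency hold across methods.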